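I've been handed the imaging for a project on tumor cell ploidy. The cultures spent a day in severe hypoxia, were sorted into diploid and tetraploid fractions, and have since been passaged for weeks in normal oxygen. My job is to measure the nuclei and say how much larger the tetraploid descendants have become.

Ordinarily I'd normalize to the diploid siblings, but they were hypoxic too, and their nuclei may have enlarged since sorting. That would cancel much of the effect. I need never-exposed diploids at the same passage, which should stay stable. I'll compute log2(area / their median) and measure every fraction after sorting, every few passages, and when used, restarting if early measurements are missing. The evidence for this drift comes from just one line, so I'll check our own time course, sort purity, and DNA content before trusting any flask labeled diploid.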